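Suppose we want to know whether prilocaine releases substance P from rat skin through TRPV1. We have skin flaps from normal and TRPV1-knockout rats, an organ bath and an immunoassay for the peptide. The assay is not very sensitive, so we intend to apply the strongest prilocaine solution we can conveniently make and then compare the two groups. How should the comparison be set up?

Start from what the assay counts, which is all the peptide in the bath, however it got there. At concentration c, subtract each flap's baseline and call the mean release W(c) for normal skin and K(c) for knockout skin. K(c) is release that needs no TRPV1. The evidence for the channel is therefore the gap:

D(c) = W(c) − K(c).

Raising c widens this gap only if W gains more than K, and nothing guarantees that. With lidocaine and CGRP in mouse sciatic nerve, losing TRPV1 removes about nine-tenths of release at 10 mM. At 30 mM, a channel-independent route raises K while W falls, and the genotypes look alike. A gap near zero at one high concentration thus cannot rule the channel out.

Prilocaine in rat skin may behave differently, so neither number can be borrowed. Measure W and K at several concentrations, using fresh flaps for each, and compare D with the scatter between animals. Be wary wherever K climbs or W declines. Run the main comparison at the concentration that separates the genotypes most clearly.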